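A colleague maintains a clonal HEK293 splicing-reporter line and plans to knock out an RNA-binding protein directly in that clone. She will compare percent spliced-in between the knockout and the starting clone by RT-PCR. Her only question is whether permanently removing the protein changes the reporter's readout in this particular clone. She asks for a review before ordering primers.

A knockout comparison tests the loss of however much protein the control contains. That becomes a concern when a control clone stands in for a parental line that makes much more, and it is the reason to measure parental protein and splicing alongside. Here, however, the control is the knockout's direct parent and the sole subject of the question. Its protein level is the correct baseline, whatever ancestral HEK293 cells make. She should order the primers and run the comparison as planned.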